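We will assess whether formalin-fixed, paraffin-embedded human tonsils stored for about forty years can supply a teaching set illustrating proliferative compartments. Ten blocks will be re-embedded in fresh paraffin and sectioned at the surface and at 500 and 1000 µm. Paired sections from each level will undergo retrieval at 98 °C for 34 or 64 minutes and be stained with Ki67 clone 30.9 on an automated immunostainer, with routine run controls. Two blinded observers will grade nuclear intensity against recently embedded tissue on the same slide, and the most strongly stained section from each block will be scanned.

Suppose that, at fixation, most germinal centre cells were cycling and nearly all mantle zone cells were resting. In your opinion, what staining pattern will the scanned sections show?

The scans should show germinal centres crowded with Ki67-positive nuclei, densest in the dark zones, surrounded by largely negative mantles with only occasional positive cells. Scattered interfollicular cells and the parabasal epithelium should also stain.

Forty years of storage may weaken intensity relative to the recent tissue, so the best sections will probably come from deeper, less oxidized levels after longer retrieval. Could that extra heating produce false nuclear staining? It would have to stain resting mantle nuclei nearly as strongly as cycling ones to obscure the pattern. That is unlikely, since 64 minutes is a routine automated retrieval time and clone 30.9 is highly specific. The compartments should be clear enough for teaching.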